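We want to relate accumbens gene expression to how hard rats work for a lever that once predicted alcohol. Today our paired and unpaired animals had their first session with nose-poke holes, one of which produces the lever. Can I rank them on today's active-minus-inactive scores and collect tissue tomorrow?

Today's ranking could label rats as indifferent when their preference has yet to appear. Alcohol cues may reinforce poking only in certain later sessions, and only in sign-trackers, which engaged the lever during training.

Postpone collection until you have about four daily, unrewarded tests. Compare paired with unpaired scores across sessions, and sign-trackers with other paired rats.

Hole exploration is an unproven cause, and brief habituation guarantees no first-day effect. Check your own time course, since this delay comes from one laboratory. Others commonly detect food-cue effects in one session, describing no habituation.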